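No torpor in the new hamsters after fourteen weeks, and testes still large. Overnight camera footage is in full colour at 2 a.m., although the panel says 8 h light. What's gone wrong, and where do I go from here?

The lights are almost certainly staying on at night. Most cameras switch to monochrome in darkness, and large testes mean the hamsters have not registered short days.

1. Confirm with a light logger at cage level for 48 hours, and check the camera's clock.
2. Look for a manual override, stuck relay or separate service lamp, then for light from windows or the camera itself.
3. Fix it, or fit an independent timer, and verify 16 hours of unbroken darkness.
4. Restart the count. Expect testicular regression in six to ten weeks and torpor in roughly eight to twelve, possibly longer.

Healthy animals should still be usable, but clear the extra cold exposure with your vet, or give the first eight weeks of short days at room temperature.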